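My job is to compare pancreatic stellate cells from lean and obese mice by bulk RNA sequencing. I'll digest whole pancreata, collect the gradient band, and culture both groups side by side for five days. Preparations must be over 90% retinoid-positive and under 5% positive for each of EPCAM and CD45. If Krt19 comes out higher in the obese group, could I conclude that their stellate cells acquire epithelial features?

Time on plastic changes these cells, but both groups get the same five days, so unequal culture isn't my concern.

I'm less comfortable that identity rests on one positive trait and two exclusions. Such a rule separates only the cell types it was tested against, and anything else that satisfies it gets counted too. Neuroscientists meet this with a GAD65 reporter that marks inhibitory neurons in cortex but, for unknown reasons, also lights up many apparently excitatory ones in the amygdala.

My extra population would be mesothelium, the covering of the pancreas. It can make up roughly a third of a preparation that passes these checks, though that estimate rests on little evidence, and lipid droplets or FABP4 wouldn't expose it. It also expresses Krt19. A larger mesothelial share would therefore look like stellate cells turning epithelial, so I couldn't draw that conclusion.

On day five I'll co-stain an aliquot of each culture for SCA1 and GPM6A, counting fibroblasts and mesothelium respectively among all nucleated cells. I'll also run qPCR for mesothelial Msln and Upk1b against Dpt. If mesothelium is appreciable, I'll sort retinoid-positive, F4/80-negative, SCA1-positive cells, excluding CD31 and CD45. Before I sequence, Msln and Upk1b should have fallen sharply, with Dpt retained.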